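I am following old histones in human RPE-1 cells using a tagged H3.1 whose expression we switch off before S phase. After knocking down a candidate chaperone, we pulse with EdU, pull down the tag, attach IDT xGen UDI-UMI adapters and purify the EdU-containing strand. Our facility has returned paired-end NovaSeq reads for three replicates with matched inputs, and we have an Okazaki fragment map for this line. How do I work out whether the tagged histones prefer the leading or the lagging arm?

Plan to score your data as **(R − F)/(R + F)**, where F and R count fragments whose read 1 maps forward and reverse. Although you pull down a tag, the readout is that of SCAR-seq, where your adapters are reported to yield the complement of the captured strand. Working from an ordinary Y-adapter diagram would give you the opposite sign and assign your chaperone to the wrong arm.

First, arrange an orientation control. The reported inversion traces to a methods note citing the manufacturer, and it comes without a mechanism or a side-by-side adapter test. Obtain MCM2-2A mouse stem cells, in which H4K20me2 strongly favours the leading strand, and use the same library preparation and code, with the mouse genome and mouse initiation zones.

Second, align and deduplicate the reads, then assign each pair a strand from read 1 alone. Counting read 2 reverses the orientation again, as does any strand swap in the facility's software, so ask what they have done.

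Third, compute counts per million for each strand in 1 kb bins, smoothing across 30 bins on either side. Subtract the matching stranded input, replace negatives with zero, and drop bins where both strands fall under 0.3 counts per million. These are starting values from mouse stem cells, so check that they suit your coverage.

Fourth, apply the formula above and average around the initiation zones in your Okazaki map. A trough to the left and a peak to the right means that tagged histones prefer the leading arm. The mirror image means lagging.

Fifth, inspect the control before interpreting the knockdown. If it appears to favour lagging, your sign is inverted and needs fixing in every sample. Neither three matching replicates nor a correlation between the knockdown and fork directionality can establish orientation, because the knockdown's true preference is the very thing you do not know.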